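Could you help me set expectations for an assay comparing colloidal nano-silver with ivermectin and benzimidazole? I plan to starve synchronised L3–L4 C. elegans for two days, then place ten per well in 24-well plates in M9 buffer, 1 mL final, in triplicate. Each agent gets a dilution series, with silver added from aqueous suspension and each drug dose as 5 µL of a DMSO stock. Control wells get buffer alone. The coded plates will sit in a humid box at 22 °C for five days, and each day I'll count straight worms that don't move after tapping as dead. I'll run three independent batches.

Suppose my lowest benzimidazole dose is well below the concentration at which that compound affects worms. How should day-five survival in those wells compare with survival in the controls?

Let's start with what we actually score, which is posture and response to a tap. Death gives us a still worm, but so can paralysis or exhaustion. Paralysis matters for ivermectin, but an inactive benzimidazole dose won't cause it. Seven days without food may weaken some worms, and any that reach adulthood may die from internal hatching, but those losses should fall on both sets of wells.

Now let's erase the benzimidazole and see what difference remains. We have 5 µL of DMSO in 1 mL, or 0.5%, which the controls lack. That is ordinarily well tolerated, with overt toxicity generally needing several times more, so we shouldn't expect extra deaths. Could it help instead? Low DMSO concentrations can modestly lengthen worm lifespan, although DMSO isn't a ready fuel for starving worms as ethanol is. For a modest extension to open a clear gap, our controls would need to be dying rapidly by day five. Starved larvae commonly last beyond a week, so a small effect is likelier, and with 90 worms per condition we would struggle to resolve less than roughly 10 to 15 percentage points.

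So we should expect day-five survival at the lowest dose to be about the same as in the controls, with both possibly below 100%. We should add wells containing 0.5% DMSO as the matched baseline for both drugs, keeping buffer alone for silver. If the low-dose worms do outlast the buffer controls, we should suspect the solvent before crediting benzimidazole.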